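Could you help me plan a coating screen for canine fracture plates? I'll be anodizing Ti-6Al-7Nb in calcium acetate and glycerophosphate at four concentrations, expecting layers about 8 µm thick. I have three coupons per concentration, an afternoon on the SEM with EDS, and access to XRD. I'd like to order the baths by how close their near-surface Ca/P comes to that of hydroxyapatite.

The customary screen takes EDS from above and keeps the ratio nearest 1.67, but it can reject the mostly hydroxyapatite coating. On grade 4 titanium anodized in orange-juice electrolytes, that view can read several tenths above a cross-section. Whether your alloy and bath behave likewise needs checking.

Collect surface spectra and thin-film XRD, then section and polish coupons from all four baths. Run three line scans per coating, using 12 kV for both views. Report both ratios, rank on section atomic Ca/P over the outer 2 µm, and confirm hydroxyapatite by XRD.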